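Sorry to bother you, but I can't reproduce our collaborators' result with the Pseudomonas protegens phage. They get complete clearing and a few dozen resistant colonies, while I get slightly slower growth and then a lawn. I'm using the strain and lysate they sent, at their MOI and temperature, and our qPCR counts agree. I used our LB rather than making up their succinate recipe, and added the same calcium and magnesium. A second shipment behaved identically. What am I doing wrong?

The medium is my best bet, and your technique is probably fine. Matching qPCR counts and a second shipment make a bad lysate unlikely, while LB and succinate can produce quite different cells.

Most likely, the receptor is scarce or masked in LB, so sensitive cells survive and swamp the few resistant mutants. Some Pseudomonas surface polysaccharides are sparse during exponential growth in LB. If their recipe is the usual low-iron succinate medium, it could also be a siderophore receptor, which the iron in LB would repress. Alternatively, the phage may bind normally but multiply too poorly to keep up with growth in LB. Medium effects vary between phages and hosts, so check this for yours.

Make their exact recipe and compare it with LB side by side, with uninfected controls. Grow the starter in the matching medium too, and infect at their OD. Add a third condition of succinate plus 50 µM FeCl3, since loss of clearing there would point to iron regulation. If only LB fails, use their medium throughout, including for selecting, purifying and retesting resistant colonies. To learn why, titre free phage after ten minutes with cells from each medium, taken at the growth phase you infect: little loss in LB indicates poor binding.

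Also retest a few colonies from your lawn in succinate. If they're sensitive, they were only temporarily protected.

If succinate fails too, check the titre by plaque assay, because qPCR also counts inactive phage. Then ask for a bottle of their medium, as trace iron from water or glassware can matter.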